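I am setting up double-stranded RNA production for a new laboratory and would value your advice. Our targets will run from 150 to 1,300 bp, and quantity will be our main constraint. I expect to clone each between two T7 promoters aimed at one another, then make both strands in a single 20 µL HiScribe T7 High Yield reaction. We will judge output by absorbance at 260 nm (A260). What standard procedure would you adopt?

Aim the promoters away from one another and give each its own target copy. With your kit and lengths, that delivers around three to seven times as much duplex as your proposed layout.

Assemble these parts in order: leftward terminators, target, leftward T7 promoter, 225 bp spacer, rightward T7 promoter, target, rightward terminators. Use three terminators per side (T7, rrnB T1, T7). Do not invert the second target, because both promoters would then make the same strand. Check each clone for both copies and linearize it within the backbone.

Incubate 250 fmol of template per reaction at 37°C for two hours. Add 2 U of TURBO DNase for another 20 minutes, remove single-stranded tails with RNase T1, and purify. Yield in micrograms is A260 × 46.52 × dilution factor × milliliters. Look for shortened duplexes on a native gel.

For targets up to about 400 bp, terminators also reduce oversized RNA species, but only once you have trimmed. Make the outward-facing template with trimming your standard.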